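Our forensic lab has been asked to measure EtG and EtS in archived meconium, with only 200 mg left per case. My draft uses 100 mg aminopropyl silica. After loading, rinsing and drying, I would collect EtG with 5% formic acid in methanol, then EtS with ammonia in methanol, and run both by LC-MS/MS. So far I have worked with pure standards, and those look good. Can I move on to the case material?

Both of your eluents are made in methanol, and neither has met meconium yet. At 5%, the acid will release matrix impurities together with EtG. Methanolic ammonia is also unselective with this matrix. Pure standards hide both problems.

Put the base first and change its solvent. Freshly mix 5 parts ammonium hydroxide (25%) with 95 parts acetonitrile, and use 1 mL to recover EtS. EtG and the impurities stay behind. Once that is done, 1 mL of 1% formic acid in methanol will dislodge impurities while sparing EtG. Chase it with 1 mL methanol, discard both washes, and pull vacuum for 3 minutes. Then recover EtG with 1 mL of 3% formic acid in methanol. Take each eluate to dryness on its own, since together they form ammonium formate and lower your response.

I know of no direct comparison with acid-first fractionation, so I cannot say how much cleaner yours will be. Before using irreplaceable specimens, track both analytes through every fraction of spiked blank meconium, and prepare matrix-matched calibrators.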